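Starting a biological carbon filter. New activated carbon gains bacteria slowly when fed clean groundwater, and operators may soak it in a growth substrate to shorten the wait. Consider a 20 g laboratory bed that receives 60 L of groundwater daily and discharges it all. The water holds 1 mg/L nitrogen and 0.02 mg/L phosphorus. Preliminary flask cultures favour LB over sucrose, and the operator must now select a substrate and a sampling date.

Nutrient limitation depends on cumulative supply, calculated as concentration × flow × time ÷ dry carbon mass. Flasks exhaust their minerals and so favour LB. This bed receives 24 mg nitrogen and 0.48 mg phosphorus per gram in eight days, exceeding the roughly 1.2 mg and 0.26 mg needed for 10 mg substrate carbon. The operator should therefore load 24 mg sucrose per gram. It remains adsorbed and can yield several times more biofilm than LB. Sample near day eight, when biomass temporarily peaks. Because evidence covers few waters, confirm the choice in small flowing columns.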